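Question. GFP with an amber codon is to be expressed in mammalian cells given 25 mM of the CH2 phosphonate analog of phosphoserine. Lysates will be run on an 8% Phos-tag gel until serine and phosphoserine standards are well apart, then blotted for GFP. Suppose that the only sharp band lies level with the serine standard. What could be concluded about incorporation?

Model answer. This would be a negative result from an assay validated only with molecules other than the one sought. Such an assay can fail to display its target while every control looks perfect, because the controls need not behave as the target does. Neither standard here shows where the analog goes or whether it stays sharp. Concluding that incorporation failed could therefore mean discarding a working system. One could say only that some GFP lacks a shift, as is expected even when incorporation succeeds.

The pKa of the phosphonate suggests a band between the standards. For unknown reasons, however, analog-bearing GFP can run well above both, and a run that parts them can leave it too diffuse to score. The evidence covers only one site, so an analog standard is needed.

Repeat with that standard and a lysate from cells without analog, starting at 25 mA for 100–120 minutes. Let serine and phosphoserine run together, and shorten the run further if the analog smears. Blot the whole resolving gel and look for a high band that matches the standard and requires analog. Its share of the two bands' total intensity estimates incorporation.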